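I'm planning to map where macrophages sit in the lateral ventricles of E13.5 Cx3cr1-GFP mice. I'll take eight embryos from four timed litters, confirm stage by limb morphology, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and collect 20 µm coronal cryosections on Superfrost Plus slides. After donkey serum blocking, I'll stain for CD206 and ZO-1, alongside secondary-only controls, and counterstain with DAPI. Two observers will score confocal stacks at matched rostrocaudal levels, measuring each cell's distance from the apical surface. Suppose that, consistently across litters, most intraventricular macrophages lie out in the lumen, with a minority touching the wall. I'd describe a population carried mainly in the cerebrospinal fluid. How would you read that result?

Your measurement records where cells lie after processing, whereas the conclusion concerns where they were in life. Some possible errors seem minor. GFP with CD206 is reasonable evidence of macrophage identity, secondary-only controls address nonspecific secondary binding, and staging and matched levels limit anatomical variation. ZO-1 should mark the apical surface well.

Displacement is harder to dismiss. Macrophages resting on the ventricular wall may be held only by delicate contacts. Fixation, osmotic shrinkage in sucrose, freezing and cutting can pull this soft tissue away from them or dislodge them into the cavity. The wall could retain a continuous ZO-1 line, and since every head receives the same treatment, both observers could find the same artefact in every litter.

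There is also something awkward about finding freely suspended cells in a stained cryosection. Cerebrospinal fluid provides little support once the section thaws, so such cells could readily wash away. Those remaining may have settled onto the glass, become trapped in fixed protein, or been attached to something outside the section. At E13.5 the choroid plexus projects into the lateral ventricle and carries surface macrophages, and a 20 µm slice can separate a cell from the fold or curved wall supporting it. Processing could thus distort the proportions in either direction.

I would read the result as luminal position in fixed sections, with a substantial risk that it misrepresents a surface-attached population. Before describing carriage in the fluid, I would add one check: two-photon time-lapse imaging of GFP cells in a few live embryos with unopened ventricles, covering the wall, plexus and lumen. Mostly detached, drifting cells would support your description, while cells sitting or crawling on surfaces would point to a preparation artefact. I am confident that sections alone cannot distinguish these, though less sure which you will find.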